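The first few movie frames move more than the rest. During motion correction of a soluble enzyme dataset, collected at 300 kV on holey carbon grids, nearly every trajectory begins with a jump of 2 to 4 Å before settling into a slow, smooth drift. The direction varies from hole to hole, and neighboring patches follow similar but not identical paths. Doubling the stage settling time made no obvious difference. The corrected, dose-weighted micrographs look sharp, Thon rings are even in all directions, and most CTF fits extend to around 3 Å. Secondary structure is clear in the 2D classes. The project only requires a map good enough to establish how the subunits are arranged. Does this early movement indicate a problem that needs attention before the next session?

No, this is normal beam-induced motion, and you can collect the next session with the same settings. The first few electrons per square ångström release stress in the ice and support, causing a quick movement followed by slower drift. A jump of 2 to 4 Å is unremarkable on holey carbon.

Your observations fit that explanation well. Each hole deforms in its own way, so directions vary while neighboring patches move similarly. Extra settling time doesn't help because the movement only starts when the beam arrives, so return to the shorter wait and recover the throughput.

The cost is some of the finest detail in the earliest frames, which matters mainly when pushing for the highest resolution. Subunit arrangement usually needs only about 6 to 8 Å, especially with models to dock. CTF fits near 3 Å don't guarantee a map at that resolution, but secondary structure in the 2D classes shows that you already have the signal you need.

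Keep patch motion correction and dose weighting, retain the early frames, and move on to ab initio reconstruction and refinement. Run the initial model in C1 so that you don't impose the arrangement you are trying to establish, and look at the viewing directions before deciding how much more to collect. If you later want side-chain detail, Bayesian polishing or reference-based motion correction can get more from these same movies, so hold on to the raw frames.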